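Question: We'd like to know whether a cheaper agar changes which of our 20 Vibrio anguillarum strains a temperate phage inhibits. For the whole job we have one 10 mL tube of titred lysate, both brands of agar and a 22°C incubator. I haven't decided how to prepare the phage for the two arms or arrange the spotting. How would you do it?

Best answer: Whenever two results are credited to test conditions, ask whether the material arrived with different histories, since their effects can survive into the assay. With these phages, stocks produced by different strains can differ severalfold in spot-test range despite identical genomes, probably owing to methylation. That could easily masquerade as an agar effect.

It would take two production histories, though, and you have one tube. Whatever its host contributed is common to both arms, so no further propagation is needed.

Make one working dilution and use it throughout. Pour lawns of each strain on both agars from the same culture, spot equal volumes in triplicate, and incubate them together. Score clear, turbid and absent zones, then compare the agars strain by strain.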